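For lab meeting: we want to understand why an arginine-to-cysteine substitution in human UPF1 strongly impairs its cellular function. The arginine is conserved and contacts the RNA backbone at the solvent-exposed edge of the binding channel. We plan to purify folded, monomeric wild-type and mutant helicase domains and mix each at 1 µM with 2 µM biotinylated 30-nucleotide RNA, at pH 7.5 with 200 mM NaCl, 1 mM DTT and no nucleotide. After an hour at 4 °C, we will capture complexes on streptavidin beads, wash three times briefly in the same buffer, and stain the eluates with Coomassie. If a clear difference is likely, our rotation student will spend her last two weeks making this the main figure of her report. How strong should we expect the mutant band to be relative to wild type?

A severe cellular defect suggests a faint mutant band, but that requires the substitution either to lower occupancy at these concentrations or to let the protein escape during washing.

UPF1 binds RNA tightly without nucleotide. Assume a wild-type dissociation constant of 20 nM in this salt and a tenfold penalty for losing one exposed backbone contact. Free RNA cannot fall below 2 − 1 = 1 µM, so the bound fractions are at least 1/(1 + 0.02) = 98% and 1/(1 + 0.2) = 83%. Even with both constants five times larger, they are at least 1/1.1 = 91% and 1/2 = 50%. A dramatic loss at equilibrium would need a penalty unusually large for a peripheral contact, although results differ between labs on whether losing one backbone contact leaves a pull-down band near wild-type strength.

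Washing is less predictable. Over an assumed three minutes, a complex with a ten-minute half-life retains 0.5^0.3 = 81%, whereas one with a one-minute half-life retains 0.5^3 = 13%. The off-rates are unknown, so this remains a possible source of contrast, although brief washes and rebinding to densely packed RNA favour retention.

Misfolding is an unlikely source because both proteins will be folded and monomeric, and DTT should keep the new cysteine reduced. Nor does the cellular phenotype require weak binding. The arginine could matter for gripping RNA during the ATPase cycle or coupling hydrolysis to translocation, neither of which is tested without nucleotide.

The mutant band should therefore look similar to wild type, probably about 70 to 100% as strong and hard to distinguish by Coomassie. Confidence is moderate, mainly because of the washes. This pull-down should not be planned as the main figure. The two weeks would be better spent on a fluorescence anisotropy titration with low-nanomolar RNA, which could reveal an affinity change that micromolar concentrations would hide.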